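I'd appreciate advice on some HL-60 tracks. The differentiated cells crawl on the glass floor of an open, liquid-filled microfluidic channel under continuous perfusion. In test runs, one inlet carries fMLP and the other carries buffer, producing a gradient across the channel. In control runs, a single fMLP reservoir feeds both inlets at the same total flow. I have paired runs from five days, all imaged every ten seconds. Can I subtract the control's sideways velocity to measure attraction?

Yes, go ahead. An equal-concentration control is suspect when cells sit inside a gel beneath separate medium. The gel may adsorb attractant, leaving a weak gradient whose effect is then wrongly subtracted. Your cells are bathed directly in constantly renewed liquid, and both control streams come from one reservoir. There is no gel compartment to hold a lower free concentration.

Define y across the channel, positive toward the side that receives fMLP in test runs. Using the same time window and channel region for each pair, calculate v = mean[y(t+Δt) − y(t)]/Δt. Take v(test) − v(control) for each day, then report the average and its confidence interval across the five days. This removes sideways bias shared by the runs, such as a slight misalignment between the camera and the flow.

Also give speed, calculated as mean step length divided by Δt, and the ratio of v to speed for both conditions. A velocity difference reliably above zero supports chemotaxis toward fMLP.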